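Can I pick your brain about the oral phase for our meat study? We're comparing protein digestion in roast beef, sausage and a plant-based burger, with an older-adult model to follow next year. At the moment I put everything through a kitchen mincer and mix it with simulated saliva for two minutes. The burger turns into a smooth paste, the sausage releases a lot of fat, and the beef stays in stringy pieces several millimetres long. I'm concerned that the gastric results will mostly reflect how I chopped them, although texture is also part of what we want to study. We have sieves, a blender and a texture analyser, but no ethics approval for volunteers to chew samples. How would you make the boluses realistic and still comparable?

I'd give all three foods the same mechanical treatment and add a finely blended version of each. Real chewing doesn't produce identical particles from different foods, so the differences you see are worth keeping. Comparing minced with blended shows how much depends on structure, while differences surviving blending point towards the proteins, processing and composition.

1. Fix the cooking conditions and sample temperature, then cut 1 cm cubes. Slice the beef across the grain to limit long strings.

2. Mince once through a plate of about 4 to 5 mm. Discard the first material through, and keep all released fat and juice with the sample.

3. Add simulated saliva at 1:1 by weight and mix for two minutes at 37 °C with a fixed number of spatula strokes. Include amylase throughout, since sausage and burger may contain starch.

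4. Wet sieve spare boluses through roughly 4, 2, 1 and 0.5 mm, then dry and weigh the fractions. Compare with published human boluses for similar foods. A median of around 2 to 3 mm is a reasonable starting point for beef, with some longer fibres. If it is much coarser, give every food a second pass. If the burger is implausibly smooth, use a coarser plate for it and report that.

5. Measure hardness of the cooked foods and back extrusion force of the boluses, so you can relate texture to digestion.

6. Digest at least three independent boluses per treatment at equal protein loading, with a food-free blank. Use separate tubes for 15, 30, 60 and 120 gastric minutes, because lumpy digests cannot be subsampled fairly and structure often matters most early on. Recheck pH frequently, as meat buffers strongly.

If mincing proves too variable, try a fixed number of compressions on the texture analyser, which is slower but better controlled. For next year, freeze portions from the same batches and pilot a coarser bolus, testing it separately from the older-adult digestive conditions.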